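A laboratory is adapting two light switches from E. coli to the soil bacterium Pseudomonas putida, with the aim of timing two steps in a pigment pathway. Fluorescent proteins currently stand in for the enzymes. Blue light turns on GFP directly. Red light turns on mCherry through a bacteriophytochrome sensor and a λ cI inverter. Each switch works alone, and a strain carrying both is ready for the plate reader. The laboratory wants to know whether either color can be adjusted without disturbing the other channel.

Begin with the protein that the plate reader cannot see. An inverter holds its output off by making repressor, so these cells contain the most cI when red light is absent. That cI can lower expression from a neighboring circuit with no designed cI target. Looking only for a loss of GFP when mCherry is induced, as ribosome competition would suggest, overlooks a loss in the opposite condition.

1. List the expected regulator levels. Here cI is high in darkness and in blue alone, and low in red alone and in red plus blue. Provisionally expect less GFP in blue alone than under both colors.
2. Check for shared repressors. If both switches used cI, they would feed one pool, and either output would need both lights.
3. Read both reporters over a grid of red and blue intensities, including zero. Sample low red doses, since bacteriophytochrome circuits can be half activated at 1–2 µW/cm². For pulses, multiply peak intensity by the fraction of time on. Watch for mCherry induction by strong blue light.
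4. Define P as background-corrected GFP fluorescence per OD. At one blue intensity that gives clear expression, calculate R = P(red on) / P(red off). A value above one suggests repressor-associated suppression, and a value below one suggests burden. A value near one could reflect independence or two effects canceling.
5. Repeat with the same red sensor driving mCherry without the inverter. If GFP no longer depends on red light, the inverter is implicated. This control has a reversed light response and may give roughly sevenfold less output, so it does not match burden.

The evidence for this effect comes from a single E. coli strain, and the mechanism is unresolved. Its presence and size in P. putida must therefore be measured. Repeat the comparison once the enzymes are installed, because costly products may make burden dominant.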